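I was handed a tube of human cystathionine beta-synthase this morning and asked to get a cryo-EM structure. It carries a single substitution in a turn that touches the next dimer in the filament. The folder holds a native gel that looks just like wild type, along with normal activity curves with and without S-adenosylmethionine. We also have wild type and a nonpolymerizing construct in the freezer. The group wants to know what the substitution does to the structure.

My default would be to copy the wild-type project, trace filaments and refine helically, but that assumes something nobody has measured. Dimers of this enzyme catalyze and respond to activator without polymerizing. The gel could have revealed a clear shift to dimers, yet its oligomer bands cannot promise long filaments on a grid. I could end up ignoring almost every particle.

First I'll confirm the residue's contacts in the filament model. Supporting a neighbor's backbone or reorienting on assembly counts as interface, even away from the main oligomerization loop. This turn already seems to qualify, which matters more than anything in the folder.

Next I'll melt all three proteins together and subtract the wild-type Tm from the variant's. Since heating relieves autoinhibition, I'll also preheat aliquots across a temperature range, assay them and compare half-activation temperatures. Drops of several degrees would add to my suspicion, though a loosened domain could cause them too.

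The key decision is to pick dimers first. I'll size the blob from the model and make the box 1.5–2 times the longest axis. If that axis is 120 Å, I need 180–240 Å. A larger pick will cover tetramers, and helical symmetry stays off.

At screening I'll look through raw micrographs and reference-free classes, adding tracing only if filaments turn up. Wild type goes onto grids in the same buffer at the same concentration, or an absence of filaments will mean little. If the two differ, mass photometry or a concentration series should help me tell weak association from grid damage.

The activator sample gets a solubility test and then its own screen, because it might gain short filaments or precipitate.

I shouldn't promise the group dimers. The evidence is preliminary, some interface variants still polymerize, and none of this tells me what happens in cells.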